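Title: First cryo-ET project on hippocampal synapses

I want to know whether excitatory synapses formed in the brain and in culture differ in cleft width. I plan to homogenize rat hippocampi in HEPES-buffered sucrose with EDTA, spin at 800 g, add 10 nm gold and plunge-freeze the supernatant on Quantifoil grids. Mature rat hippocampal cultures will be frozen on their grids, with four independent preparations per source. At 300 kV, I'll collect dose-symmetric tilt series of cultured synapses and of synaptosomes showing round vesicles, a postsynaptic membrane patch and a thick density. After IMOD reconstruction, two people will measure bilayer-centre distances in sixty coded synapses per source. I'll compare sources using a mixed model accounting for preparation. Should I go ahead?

Cleft width depends partly on the adhesion proteins bridging the membranes, so the comparison requires both preparations to preserve them equally. The measurement itself seems sound. Bilayer centres are relatively insensitive to defocus fringes, and the missing wedge mainly limits which orientations can be measured in both groups. Round vesicles and a thick postsynaptic density are reasonable signs of excitatory identity and can be recognized in cultures too. Sucrose reduces contrast, but unusable images would be obvious.

The less visible problem arises before freezing. Only the brain synapses are homogenized in EDTA, which removes the calcium that stiffens cadherins and supports neurexin binding to neuroligins and LRRTMs. The cleft is open to this buffer. Calcium-independent contacts could keep the postsynaptic patch attached while the spacing changes, so an altered synapse could still meet every selection criterion. Low ionic strength, shear and loss of cytoskeletal tension could also shift the width or favour survival of the sturdiest junctions.

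The cultured synapses experience none of this. Origin is therefore completely confounded with preparation, and neither coding nor the mixed model can separate them. Two observers could agree on a reproducible difference created by isolation, or on a match that conceals a real difference. The direction and size of the effect are uncertain, but a shift of a few nanometres in a cleft of roughly 20 to 25 nm could rival the biological effect sought.

The risk of misattribution is high enough to warrant two changes before proceeding. Replace the EDTA buffer with an isotonic, chelator-free one, with physiological calcium present before freezing. Then prepare synaptosomes from sister cultures by the identical procedure and make these the main comparison with brain synaptosomes, retaining the intact cultures to show how much isolation alone alters the cleft.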